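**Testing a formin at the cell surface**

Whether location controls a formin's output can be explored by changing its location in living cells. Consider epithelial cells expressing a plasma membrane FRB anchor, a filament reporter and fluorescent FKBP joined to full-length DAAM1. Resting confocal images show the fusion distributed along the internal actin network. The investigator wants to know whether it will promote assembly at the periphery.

Most people would first apply rapamycin and wait. Soluble FKBP relocates in minutes, but a formin retained by actin may barely shift in an hour. Confirm this difference with co-expressed free FKBP, since apparent mobility after photobleaching does not guarantee recruitment.

The remedy is to remove the retaining filaments temporarily.

1. Acquire baseline images, then apply 1 µM rapamycin with 500 nM latrunculin A.
2. Collect at least one frame per minute for roughly 15–20 minutes. Proceed once the fusion is at the membrane and micron-sized actin nodes appear. These may persist for only about five minutes.
3. Rinse three times within about three minutes in warm, latrunculin-free medium containing 1 µM rapamycin, and leave the cells in it.
4. Film at once, continuing for tens of minutes.

Measure actin in the outermost 1 µm and the interior. Redirected assembly raises the former and lowers the latter, whereas controls pulsed without rapamycin rebuild their internal network.

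Support for this schedule is limited to one overexpressed formin, so check dose and timing in your own cells.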